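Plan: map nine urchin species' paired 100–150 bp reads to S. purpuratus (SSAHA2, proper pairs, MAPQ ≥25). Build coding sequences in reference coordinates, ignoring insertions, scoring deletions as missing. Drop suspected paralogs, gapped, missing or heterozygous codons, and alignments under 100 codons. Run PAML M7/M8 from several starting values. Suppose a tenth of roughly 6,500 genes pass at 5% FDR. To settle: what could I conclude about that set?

Let's ask what separates our alignments from the M7 null besides selection. Misplaced bases near indels or exon edges would not cancel in dN/dS, because a few apparently fast codons are just what M8 detects. But local alignment tends to clip mismatching ends, overlapping reads span most short indels, and conflicting placements tend to give heterozygous or missing calls, which we drop. Reference coordinates also preserve the frame. We should expect some artefacts, but explaining 650 genes would require consistent, clustered errors surviving in hundreds of them, which seems unlikely.

Next, our species differ in distance from S. purpuratus, so mapping losses are unequal. The most divergent segments disappear first. That mainly costs us true positives and restricts the survey to relatively conserved sequence.

Finally, M7 can fit poorly when a gene has a distinct class of neutral sites, letting M8 win with an extra class near dN/dS of one. The beta distribution can already put weight near one, so we would mainly question calls whose extra class barely exceeds it. Comparing M8 with M8a sorts those out.

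We can conclude that roughly 650 genes show statistical evidence of positive selection at a subset of codons somewhere in this phylogeny. We nominally expect up to about 33 false calls, a figure that assumes an adequate null model. The tenth applies to mappable, single-copy genes, and identifies neither the lineages involved nor the selective cause. Before highlighting an individual gene, we should check that its supporting sites do not cluster beside an indel or exon edge.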